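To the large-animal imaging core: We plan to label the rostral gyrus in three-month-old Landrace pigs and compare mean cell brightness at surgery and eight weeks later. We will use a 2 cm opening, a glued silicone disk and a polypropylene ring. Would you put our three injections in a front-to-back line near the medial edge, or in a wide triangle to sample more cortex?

Thank you for the details. Your comparison averages whatever is in view at two ages, with a growing structure setting the view. If the contributors to an average change, it can move although none of them has. This is probably why a lung-function reference pooled across ancestries shows an unusually slow decline in old age: groups with larger lungs make up more of its oldest data.

Your contributors are the injection sites. If bone covered one, you might conclude that its label had failed, and the later mean would lean toward the brightness of the other two.

We recommend the line. In young Yucatan minipigs, the skull remodels over the lateral part of such an opening within 1–3.5 months, while the medial part stays visible. For Landrace pigs this is only a suspicion, so use your first animals to check it. Stay clear of the sagittal sinus and leave space for the objective. At both operations, photograph the vessels and measure from each site to the rim, which should reveal the direction of any shift. Compare only sites seen twice, and follow the vessels of any missing one under the bone, expecting to extend the hole laterally.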